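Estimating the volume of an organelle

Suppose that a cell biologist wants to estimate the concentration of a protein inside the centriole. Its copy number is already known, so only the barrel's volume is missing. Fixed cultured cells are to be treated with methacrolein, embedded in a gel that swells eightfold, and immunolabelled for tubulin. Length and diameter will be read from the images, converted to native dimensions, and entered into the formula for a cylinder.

The estimate depends on keeping anchoring brief. Apply 0.1% methacrolein at 37 °C for 7–10 minutes, then wash promptly in PBS before gelation. Hours of treatment, customary with other anchors, leave centrioles only about five times wider in an eightfold gel. Because diameter is squared, that error alone more than doubles the calculated concentration. Very short treatment also reduces expansion. This window has limited support, so confirm that expanded diameter divided by an independent native diameter for the same marker equals the gel factor before calculating any volume.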